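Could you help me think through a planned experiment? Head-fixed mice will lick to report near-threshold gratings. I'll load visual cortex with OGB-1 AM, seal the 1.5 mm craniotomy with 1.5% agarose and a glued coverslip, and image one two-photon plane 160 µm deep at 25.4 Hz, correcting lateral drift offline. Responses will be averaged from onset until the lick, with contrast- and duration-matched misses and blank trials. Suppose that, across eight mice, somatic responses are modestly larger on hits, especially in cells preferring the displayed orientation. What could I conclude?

The first question is whether hits could look brighter without greater neural activity. A mouse preparing to lick may fidget, and lateral registration cannot correct movement through the focal plane. However, a small craniotomy braced with agarose and a glued coverslip should limit axial movement to roughly a micrometre or two, compared with somata about 10 µm across and an optical section several micrometres thick. Ending the window at the lick also excludes most jaw movement.

Such shifts could alter individual cells by a few percent, but to explain the result they would need to brighten cells systematically. In practice, some would enter the plane and others leave it, with well-centred cells tending to dim. Movement also has no knowledge of orientation preference, so it should not favour whichever cells prefer the current grating. It could scale an existing response, but OGB-1 responses are small relative to resting fluorescence, so that selective component would be tiny. Axial motion is therefore an unlikely explanation.

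A more substantial issue is what the extra activity represents. Arousal, attention and movement preparation all modulate visual cortex, and a gain increase would preferentially enlarge responses in well-driven cells. These influences could readily produce a modest effect. They would be real neural differences, however, so they limit the causal interpretation without undermining the observation. Comparing false alarms with correct rejections on blank trials would estimate the lick-related component, while prestimulus activity would help reveal differences in state.

The supported conclusion is that, at matched contrast and duration, reported detection is associated with modestly stronger responses in superficial visual cortex, particularly among neurons tuned to the stimulus. This fits a stronger sensory representation on hits. Whether that enhancement causes detection, or accompanies engagement or decision feedback, would require a perturbation, such as brief optogenetic suppression during the pre-lick window.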